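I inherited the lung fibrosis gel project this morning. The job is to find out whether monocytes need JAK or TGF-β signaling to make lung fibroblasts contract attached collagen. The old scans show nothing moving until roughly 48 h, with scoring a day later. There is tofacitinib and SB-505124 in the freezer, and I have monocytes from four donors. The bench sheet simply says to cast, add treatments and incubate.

I should start each inhibitor at 0 h in some gels and at 24 h in others left untreated until then. Following the sheet could wrongly clear JAK: tofacitinib can miss when given immediately yet largely stop contraction when delayed, whereas SB-505124 tends to need the early start. I'll use 1 µM and 5 µM respectively, without changing the medium, and compare 72 h shrinkage against donor-matched vehicle. Delayed tofacitinib will be my main JAK test. These timings rest on little evidence, so I'll try others within the lag if neither works.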